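A geneticist would expect that changing an "invariant" splice-site base would darken a fluorescent gene that needs splicing. Yet with ideal flanking sequence, many cells still glow, probably because some splicing survives and each cell holds many gene copies. A handicapped process, given enough opportunities, can deliver plenty of product.

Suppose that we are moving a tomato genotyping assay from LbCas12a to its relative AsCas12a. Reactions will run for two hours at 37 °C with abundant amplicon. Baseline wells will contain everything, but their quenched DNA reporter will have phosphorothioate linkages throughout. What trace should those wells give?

This baseline assumes that a small alteration stops a reaction, when it may only slow it. The backbone corresponds to the altered splice site, and hours of enzyme turnover to the many gene copies. We should suspect a rising trace, which would exaggerate background and hide weak positives.

Activated LbCas12a can cut fully phosphorothioate or 2′-O-methyl reporters, whereas locked nucleic acid (LNA) at every position can protect completely. Two changes can silence the splice site, but a few LNAs merely slow or redirect cutting. Results differ between laboratories, and AsCas12a needs its own test. Follow the proposed control, a fully LNA version and plain DNA at 200 nM, with and without target, for over two hours. Accept a control only if target adds no fluorescence while plain DNA rises strongly, and a denaturing gel shows no fragments.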